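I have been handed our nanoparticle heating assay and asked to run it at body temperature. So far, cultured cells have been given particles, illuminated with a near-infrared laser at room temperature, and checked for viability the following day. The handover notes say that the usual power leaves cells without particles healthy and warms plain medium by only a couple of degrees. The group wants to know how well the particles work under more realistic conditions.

I should expect the usual power to harm cells by itself now. Starting at 37 °C leaves little room before heat damage, and tolerance can shrink roughly three- to fivefold. Adding two degrees to 37 gives false comfort, since the medium reading may understate what the cells experience.

My own threshold needs measuring. I will titrate each line without particles at 37 °C, rising in small steps from a tenth of the usual power. Then I will compare next-day viability with equally warmed, unirradiated wells and work below the earliest decline.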